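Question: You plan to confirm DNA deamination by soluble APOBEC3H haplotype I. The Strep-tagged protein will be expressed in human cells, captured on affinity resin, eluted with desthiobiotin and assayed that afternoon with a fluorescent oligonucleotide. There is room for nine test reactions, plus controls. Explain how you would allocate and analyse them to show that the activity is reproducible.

Model answer: All nine reactions follow release of the enzyme from a resin. If a common step abolishes function, replicates merely repeat a false negative. That requires a preparation vulnerable to the step, such as GST-tagged haplotype I from insect cells, which can inexplicably lose detectable activity on elution and is therefore assayed on beads.

This protein, however, is Strep-tagged and comes from human cells, a preparation that remains active after desthiobiotin elution. Ordinary replication with eluates is appropriate.

I would assay three independent preparations in triplicate, with catalytic-mutant and no-glycosylase controls. After subtracting background, I would calculate product/(product + remaining substrate), average each triplicate, and report the mean and spread of the three preparations.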